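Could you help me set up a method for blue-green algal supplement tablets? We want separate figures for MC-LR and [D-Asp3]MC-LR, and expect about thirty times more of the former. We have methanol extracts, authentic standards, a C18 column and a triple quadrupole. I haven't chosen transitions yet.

You're seeking a minor member of a chemical family, whose other members may match it in size and mobility. When they do, the expected member gets the credit for them all.

Reverse transcriptase assays show this well. A band of the right length for a jump to a second template can include jumps to another copy of the first, which sequencing exposes.

Your equivalent of that band is the 981.5 peak. Isomers missing an Adda backbone methyl can coelute with [D-Asp3]MC-LR and share its 135.1 and 213.1 fragments, so you could overreport it with acceptable retention and ion ratio. They can occur in supplements, though your tablets may have few.

Choose fragments that reveal where the methyl is missing. Quantify on 981.5 → 539.3, qualify on 375.2, and confirm separation from [Dha7]MC-LR, which shares the quantifier. Also record 553.3, 361.2 and 585.3. In a real tablet extract, coincident peaks in those three channels beneath your analyte would indicate the Adda isomers.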